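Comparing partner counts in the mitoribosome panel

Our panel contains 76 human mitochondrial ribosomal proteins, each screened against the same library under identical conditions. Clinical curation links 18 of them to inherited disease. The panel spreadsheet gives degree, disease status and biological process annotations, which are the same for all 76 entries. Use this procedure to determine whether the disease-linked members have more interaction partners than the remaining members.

1. Confirm that the comparison stays inside the panel. When disease genes are compared with a whole interactome, they bring a different mixture of functions, and functions differ in connectivity. That calls for control sets adjusted to the same mixture. Here every protein has the same process annotations, so any selection already has the same composition. Ordinary random sampling is correct, and swapping genes would have nothing to improve.

2. Freeze the disease labels and interaction threshold before looking at the groups. Changing either afterwards makes it easy to manufacture a difference.

3. Check that every screen passed quality control. Treat a failed screen as missing, because entering zero would confuse a technical failure with a lack of partners.

4. Plot all the degrees by group. Partner counts are often skewed, and the plot shows whether one or two hubs dominate.

5. Subtract the median degree of the 58 other proteins from that of the 18 disease proteins. Medians resist the influence of those hubs. Decide now whether the test is one-sided or two-sided, following the original question.

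6. Shuffle the disease labels uniformly among the panel members 10,000 times, preserving the group sizes, and recalculate the difference each time. This shows how large a gap arises when labels are assigned without regard to degree.

7. Calculate p = (b + 1)/10,001, where b counts shuffles at least as extreme as the observation. Adding one prevents a finite simulation from returning a probability of zero.

8. Report both medians, their difference with an interval, and p. With only 18 disease proteins, a nonsignificant result can leave a moderate difference unresolved.

9. Word the conclusion as an association among these ribosomal proteins. The test does not show that connectivity causes disease, and some members of the comparison group may have disease links that nobody has yet discovered.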